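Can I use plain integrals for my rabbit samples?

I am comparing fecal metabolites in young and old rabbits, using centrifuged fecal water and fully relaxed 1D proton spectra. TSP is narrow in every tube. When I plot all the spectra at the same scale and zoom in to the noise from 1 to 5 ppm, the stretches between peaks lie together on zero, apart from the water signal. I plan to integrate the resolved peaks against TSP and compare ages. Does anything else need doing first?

Best answer: You can go ahead with your plan.

Plain integration goes wrong when fecal preparations, including Bligh–Dyer extracts, hold enough large molecules to raise a broad floor under the peaks. That floor varies from tube to tube and gets counted as metabolite. Narrow TSP wouldn't rule it out. The giveaway is a set of baselines that fan apart between 1 and 5 ppm, and the cure is ultrafiltration or a running-minimum subtraction calibrated on filtered portions.

You have already magnified that very region, and your traces coincide at zero in both age groups. You therefore have no raised floor to remove, and an unnecessary correction could trim your peaks.

Use the same integration limits for all rabbits and stay clear of water. Multiply each metabolite-to-TSP area ratio by the TSP concentration and by 9/N, where N is the number of protons giving the peak. Then allow for dilution and sample weight, and run your age comparison, adjusting for the number of metabolites you test.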